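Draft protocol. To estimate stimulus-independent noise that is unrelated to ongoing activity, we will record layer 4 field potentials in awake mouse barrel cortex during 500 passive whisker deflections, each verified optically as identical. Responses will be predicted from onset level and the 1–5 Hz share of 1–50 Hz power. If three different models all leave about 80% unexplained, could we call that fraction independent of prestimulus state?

Comments. An inconsistent stimulus would be the usual suspect, but the optical check covers that.

All three models see the system through one borrowed summary. Whatever that summary drops is missing for all of them, so their agreement cannot establish a ceiling.

Here the summary was devised for anesthesia, and loses information in waking, probably because quiet and active states differ well above 5 Hz. It may miss a third of what level and synchronization can predict, and you would mislabel that portion as noise. Fit the band for each recording, and call even the new remainder merely unexplained.

1. Set aside 30% of trials, keeping your single channel.
2. Try several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz, still dividing by 1–50 Hz power.
3. Choose by five-fold cross-validation within the training trials.
4. Score both bands on the reserved trials, checking that the gain exceeds two resampling standard errors.
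5. Report the unexplained fraction with its band.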